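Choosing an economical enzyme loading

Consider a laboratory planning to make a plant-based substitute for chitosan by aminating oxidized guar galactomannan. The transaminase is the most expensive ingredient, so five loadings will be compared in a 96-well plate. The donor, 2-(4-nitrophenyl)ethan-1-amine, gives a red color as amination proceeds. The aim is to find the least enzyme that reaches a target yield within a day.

This donor's red product is insoluble, so its location matters. Shaking the plate inverted gathers it into a transparent layer on the clear adhesive seal. Take every reading upright through that seal, since resuspending and resealing discards the deposit. Calibrate at 440 nm against fully reacted pyruvate, which responds almost linearly between 0.1 and 1.0 mM.

Galactomannan that gels during combined oxidation and amination keeps some color off the film. Verify gelled wells and low polymer yields by direct analysis, then select the smallest loading that meets the target.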